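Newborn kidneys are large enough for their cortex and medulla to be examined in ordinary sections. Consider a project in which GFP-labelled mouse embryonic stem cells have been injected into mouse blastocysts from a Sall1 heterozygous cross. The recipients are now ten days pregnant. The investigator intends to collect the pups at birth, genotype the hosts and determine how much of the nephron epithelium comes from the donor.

Collection at birth is appropriate. An earlier harvest, at E13.5, is needed when rat cells must supply the kidneys of a mouse, because the necessary contribution, roughly 30–40% of tail cells, appears incompatible with survival beyond E14.5. Here both donor and host are mice, so that deadline does not apply.

Examine the litters promptly after delivery, since pups without kidneys die soon afterwards. Genotype sorted GFP-negative cells, count the kidneys, and score GFP alongside nephron markers in sections. Report the fraction of null chimeras that have kidneys.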